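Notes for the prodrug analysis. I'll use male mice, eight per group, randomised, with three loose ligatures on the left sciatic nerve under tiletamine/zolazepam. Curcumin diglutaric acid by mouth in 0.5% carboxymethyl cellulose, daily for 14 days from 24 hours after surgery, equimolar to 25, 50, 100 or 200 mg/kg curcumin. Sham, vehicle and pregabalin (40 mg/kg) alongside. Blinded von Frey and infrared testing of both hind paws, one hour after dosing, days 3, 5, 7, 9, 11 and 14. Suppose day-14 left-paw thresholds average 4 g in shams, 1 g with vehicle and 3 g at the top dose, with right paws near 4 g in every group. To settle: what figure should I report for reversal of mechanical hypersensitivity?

We have an injury that lowers the threshold from 4 g to 1 g, and a top dose that restores 2 g of that 3 g loss. Before calling that reversal, let's ask whether anything we gave could simply make a mouse less able to withdraw its paw.

Repeated prodrug dosing could in principle cause sedation or muscle relaxation, particularly one hour after a dose. But a systemic motor effect large enough to triple the left threshold should also raise the right, and the right paws stay near 4 g in every group. That comparison would be weakened if 4 g were our testing cut-off, but it is a plausible measured threshold for a mouse, and nothing here indicates a ceiling. A rotarod test could reveal subtler impairment, though that would be unlikely to explain this large, one-sided change.

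What about the other materials and handling? Tiletamine blocks NMDA receptors and zolazepam relaxes muscle, but they are given once, two weeks before our endpoint, to all groups. Carboxymethyl cellulose, gavage stress and repeated testing are shared with the vehicle group, as is any irritation or weakness from the ligatures. Those mice still withdraw at 1 g, so none of these shared factors accounts for the improvement.

We should report (3 − 1)/(4 − 1), or about 67% reversal of mechanical hypersensitivity, on day 14, one hour after the dose equimolar to 200 mg/kg curcumin. The 75% obtained by dividing 3 by 4 is the threshold as a proportion of sham, which is a different quantity. We can give the unchanged right-paw thresholds alongside as evidence against general motor suppression, and describe the figure as an effect during treatment, since we haven't tested after washout.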